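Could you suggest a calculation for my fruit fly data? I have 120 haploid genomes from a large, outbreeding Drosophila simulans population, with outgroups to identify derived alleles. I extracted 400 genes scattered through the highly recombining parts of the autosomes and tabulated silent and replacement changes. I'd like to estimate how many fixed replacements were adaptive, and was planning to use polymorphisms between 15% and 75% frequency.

Your window is reasonable. I would question its upper cutoff in non-recombining DNA, where sweeps pull weakly deleterious mutations to fixation and dropping the commonest variants tends to exaggerate adaptation. Your genes are scattered through highly recombining regions, however, so favoured alleles readily separate from harmful neighbours.

Go ahead and count replacement (PA) and silent (PS) polymorphisms at derived frequencies of 15–75%. With the corresponding fixed differences, kA and kS, calculate a = kA − kS × PA/(PS + 1). Report the four counts and bootstrap over genes for an interval.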